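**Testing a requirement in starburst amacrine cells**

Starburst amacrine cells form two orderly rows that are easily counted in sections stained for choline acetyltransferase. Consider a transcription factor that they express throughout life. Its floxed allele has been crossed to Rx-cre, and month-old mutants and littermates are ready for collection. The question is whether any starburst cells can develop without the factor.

Cut these eyes nasotemporally, having recorded side and marked orientation before removal. Rx-cre may delete fully only in nasal retina, so conventional dorsoventral sections include unrecombined cells that mask part of the loss. Because this pattern is thinly documented, first verify it by staining oriented wholemounts for the factor, and adjust the plane if necessary. Base the conclusion on fully deleted nasal fields and position-matched controls, presenting temporal fields separately. Then stain the remaining starburst cells for the factor. Those containing it escaped deletion, and only those lacking it demonstrate persistence without it.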